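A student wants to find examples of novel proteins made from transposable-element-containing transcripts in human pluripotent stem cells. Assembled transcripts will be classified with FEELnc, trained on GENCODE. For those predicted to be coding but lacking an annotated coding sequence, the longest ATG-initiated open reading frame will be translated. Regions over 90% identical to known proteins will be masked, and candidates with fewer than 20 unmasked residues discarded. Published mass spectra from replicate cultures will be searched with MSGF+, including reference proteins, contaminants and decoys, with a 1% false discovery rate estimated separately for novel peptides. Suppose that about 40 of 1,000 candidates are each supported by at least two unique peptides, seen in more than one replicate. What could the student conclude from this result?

Let's ask what else could produce those 40 hits. Could they be false matches? Novel peptides have their own 1% false discovery rate, so abundant reference matches aren't hiding their errors. A wrong match can recur across replicates, but we'd need two different ones for each candidate, which is unlikely to explain many.

Could we be rediscovering known proteins? Masking near-identical regions and searching reference proteins and contaminants alongside removes most of that risk. A modified known peptide might occasionally fool us, but hardly 40 times in pairs.

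Then we have repetition. A peptide unique in our database could also be encoded by another copy of the transposable element. That may blur the source locus for some candidates, although the peptide would still indicate an unannotated product.

So we can conclude that there is good evidence for roughly 40 previously unannotated protein products matching these transcripts, which supplies the examples the student wanted. We haven't shown function, and 4% isn't the true translated fraction, because mass spectrometry misses many small or scarce proteins. For the best examples, we'd map the peptides to the genome to check their locus and whether they lie within the element itself, then confirm the spectra with synthetic peptides.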